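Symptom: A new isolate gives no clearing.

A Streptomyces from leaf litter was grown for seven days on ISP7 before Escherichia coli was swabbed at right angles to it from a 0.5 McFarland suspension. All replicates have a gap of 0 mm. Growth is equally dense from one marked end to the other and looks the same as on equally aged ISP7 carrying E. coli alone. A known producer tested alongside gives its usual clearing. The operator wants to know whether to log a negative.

Assessment: A zero gap misleads when the indicator grows near the producer but becomes sparse or vanishes farther away. Here, the streaks match the indicator-only plates over their entire length, so there is no distant inhibition to overlook. The even inoculum makes the comparison reliable, and the known producer shows that the assay can detect activity. The negative reading is correct.

Action:

1. Enter 0 mm for each replicate, with a note that growth matched the control throughout.
2. Record the indicator strain, the medium, the seven days of producer growth and the incubation conditions, together with the positive control result.
3. Report the isolate as inactive against this E. coli strain under the conditions tested.
4. Remove it from the hit list for this screen and continue with the next isolate.

These plates give no reason to reverse the streaks or prepare extracts. The result does not cover other media, culture ages or indicators, so retain the stock if the project includes screening under those conditions later.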